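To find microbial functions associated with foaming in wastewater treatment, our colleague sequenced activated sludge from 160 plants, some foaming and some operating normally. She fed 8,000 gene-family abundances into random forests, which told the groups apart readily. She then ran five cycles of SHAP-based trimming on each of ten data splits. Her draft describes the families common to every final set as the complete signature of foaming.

The word "complete" is unsupported. Because these plants are so easily classified, a few gene families can preserve performance through five cycles while many informative ones are thrown away. She should recover each cycle's selections and median AUC, start at the strongest cycle, and work backward if its list is sparse.

Her choice of SHAP may have narrowed the signature further. Membership demands ten successes out of ten, so modest wobble in the rankings can erase much or all of it without affecting accuracy. Mean Gini importance is usually steadier for this purpose.

I recommend fitting 20 forests per training split, changing both seed and validation holdout, and averaging their Gini vectors. She should draw a line between the ends of the ranked curve, keep the families ahead of the point lying farthest beneath it, and report those recurring in ten, eight or more, and any splits.

This preference has not held in every laboratory. She should test it against her SHAP selection frequencies with the splits unchanged, then seek confirmation at other plants.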